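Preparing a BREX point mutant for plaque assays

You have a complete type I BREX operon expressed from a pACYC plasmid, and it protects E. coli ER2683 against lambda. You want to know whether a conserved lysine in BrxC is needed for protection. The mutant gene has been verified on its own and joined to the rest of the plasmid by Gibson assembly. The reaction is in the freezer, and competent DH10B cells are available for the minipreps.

A quick pass through DH10B could make a harmless substitution look disabling. Cloning strains can return only operons with additional inactivating mutations, possibly because the active system harms them. Transform the reaction directly into ER2683, which already maintains your working operon, even if it gives fewer colonies. Sequence the whole plasmid from several clones, since damage may lie far from brxC, and store them in ER2683. If different defects keep appearing, change hosts before picking more colonies. Evidence for this host effect is limited, so check it with a parallel wild-type assembly.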